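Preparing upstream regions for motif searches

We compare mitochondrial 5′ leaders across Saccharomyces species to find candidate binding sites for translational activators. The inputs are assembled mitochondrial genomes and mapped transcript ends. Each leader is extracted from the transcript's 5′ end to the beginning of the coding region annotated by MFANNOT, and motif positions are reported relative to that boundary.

1. Set coding boundaries by running MFANNOT with `-g 4`. Code 3 lets it choose upstream AUA triplets as starts, which would remove real leader sequence from your search and shift motif positions.

2. Translate the spliced coding regions separately with code 3. Saccharomyces reads CUN as threonine and AUA as methionine, so the code 4 proteins are unsuitable.

3. Compare these translations with curated homologs before extracting leaders. Each leader should end just before the conserved AUG, unless there is direct evidence of initiation elsewhere.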